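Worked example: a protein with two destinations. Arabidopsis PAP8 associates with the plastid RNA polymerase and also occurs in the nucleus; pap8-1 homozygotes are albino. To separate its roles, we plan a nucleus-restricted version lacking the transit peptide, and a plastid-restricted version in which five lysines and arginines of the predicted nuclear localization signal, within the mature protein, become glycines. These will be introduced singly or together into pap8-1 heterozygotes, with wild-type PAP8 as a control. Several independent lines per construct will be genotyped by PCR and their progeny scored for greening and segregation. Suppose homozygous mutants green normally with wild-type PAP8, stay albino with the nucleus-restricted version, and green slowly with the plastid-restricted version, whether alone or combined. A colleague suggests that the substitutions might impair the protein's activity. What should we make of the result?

My first temptation is to read this as a division of labour, with plastid PAP8 permitting greening and nuclear PAP8 making it timely. The albino nucleus-restricted plants fit the first part, since that protein cannot reach the plastid polymerase. But the slow greening comes from a protein with five altered residues, and those changes remain after the transit peptide is removed.

Could they matter enough? Replacing five lysines and arginines with glycines removes considerable positive charge and loosens the backbone, which could readily weaken folding, nucleic acid binding or assembly into the polymerase. Only a partial loss would be needed to delay greening, so I take the colleague's suggestion seriously.

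The combined lines help me decide. If the plastid-restricted protein were fully active and the plants lacked only nuclear PAP8, supplying the nucleus-restricted version should restore normal greening. It makes no difference, which is just what I would expect if the defect lay in the plastid protein itself.

I can see one alternative, which is that the nucleus-restricted version doesn't work. It might be unstable, or PAP8 might need to pass through the plastid before acting in the nucleus. That remains possible, but it needs an extra assumption, and nothing here supports it. Insertion effects are unlikely to explain a pattern shared by several independent lines.

I would conclude that PAP8 needs plastid targeting for greening, and that the delay most likely reflects damage from the substitutions. It cannot be credited to absence from the nucleus, although a nuclear role is not excluded. I would check both variants' abundance and location, then compare polymerase assembly and transcripts such as psbA and rbcL with wild-type-complemented plants. To test the nuclear role, I would use milder substitutions or an export signal on intact PAP8, and require that the nuclear version rescue any resulting defect.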